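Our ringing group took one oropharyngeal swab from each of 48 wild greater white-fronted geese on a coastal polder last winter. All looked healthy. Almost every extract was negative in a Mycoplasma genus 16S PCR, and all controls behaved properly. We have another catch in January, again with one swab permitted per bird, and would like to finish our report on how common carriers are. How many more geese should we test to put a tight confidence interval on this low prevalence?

Best answer: Move to cloacal swabs before adding birds. More throat samples would only give you a precise estimate of throat detection. Mycoplasmas such as M. anserisalpingitidis are associated with the cloaca and reproductive tract, and although they are best known from disease on goose farms, outwardly normal wild geese commonly carry them there. Sampling the oropharynx can miss roughly nine tenths of the carriers you could have found. Your controls show that the PCR worked, but cannot show that you sampled the right place.

In January, slide a sterile synthetic swab gently 1–2 cm through the vent and rotate it on the lining. Chill it in PCR-compatible medium and freeze it that day at −20 °C or colder. Keep your genus assay, with an internal amplification control to catch faecal inhibition.

Report positives over birds tested separately for the two sites, and do not present last winter's result as low carriage. Support for this advice is modest and largely from hunted birds, so seek approval to take both swabs from some geese and compare the counts positive at just one site.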